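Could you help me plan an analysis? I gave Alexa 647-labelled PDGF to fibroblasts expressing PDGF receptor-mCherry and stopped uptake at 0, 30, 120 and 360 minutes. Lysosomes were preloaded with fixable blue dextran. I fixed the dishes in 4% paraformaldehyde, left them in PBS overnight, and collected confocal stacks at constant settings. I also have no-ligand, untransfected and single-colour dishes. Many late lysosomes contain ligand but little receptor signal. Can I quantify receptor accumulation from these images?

Each lysosome's signal comes from the amount of tag it holds and the fraction of that tag able to fluoresce. With EGFP, acid makes that fraction small, and the signal can stay hidden even in fixed cells until they are permeabilized at neutral pH. Your receptor carries mCherry, which tolerates lysosomal acidity well. An extra permeabilized series should add little, so go ahead with the stacks you have.

1. Check the single-colour dishes for bleed-through, and make sure that the structures you will measure are not saturated.
2. Outline lysosomes from the dextran channel, applying one rule to every dish. Keep the receptor channel hidden while choosing that rule.
3. Subtract local background and measure mCherry and Alexa 647 inside each outline. Set the receptor detection threshold from untransfected cells, since lysosomes have some fluorescence of their own.
4. For each cell, calculate the proportion of ligand-positive lysosomes that also contain mCherry, and the share of total cellular mCherry that lies in lysosomes.
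5. Plot both quantities against time beside the no-ligand values. This separates delivery caused by PDGF from routine turnover. Summarize by independent experiment, because lysosomes in one cell are not independent replicates.
6. If you also want to address degradation, immunoblot total receptor over 24 hours. Falling levels would support it, although constant levels would still allow some delivery.

If ligand builds up while mCherry stays at its control level, you can take the ordinary reading that little tagged receptor accumulates there in response to PDGF. To claim recycling specifically, measure its return to the surface. If mCherry does rise, describe that as delivery of the tag, which can outlast the receptor attached to it. In your methods, name the tag and say that the cells were fixed and unpermeabilized.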